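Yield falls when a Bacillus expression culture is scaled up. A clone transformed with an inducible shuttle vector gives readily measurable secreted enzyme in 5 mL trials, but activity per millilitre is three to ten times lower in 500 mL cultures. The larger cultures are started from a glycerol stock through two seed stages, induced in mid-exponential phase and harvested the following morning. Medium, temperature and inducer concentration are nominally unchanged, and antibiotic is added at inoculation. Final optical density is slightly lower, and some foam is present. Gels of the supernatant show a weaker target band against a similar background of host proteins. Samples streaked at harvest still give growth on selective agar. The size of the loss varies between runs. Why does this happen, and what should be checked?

The likeliest cause is plasmid instability: extra generations let nonproducers take over, to a different extent each run. Growth on selective agar shows only that some cells remain resistant. Check in this order:

1. For plasmid loss, plate harvest dilutions without antibiotic and patch 100 colonies onto selection. Check several resistant colonies for insert deletions by PCR. If either problem appears, use a fresh transformant and one short, selective seed stage, with chromosomal integration as the fallback.
2. For oxygen limitation, try baffled flasks filled to 10 to 20%, with antifoam, since foam also denatures enzymes.
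3. For overnight proteolysis, assay 4 and 8 hours after induction and harvest earlier if activity peaks.

At induction, move 5 mL into a trial vessel. Restored yield implicates the large flask's conditions, while low yield implicates the cells.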